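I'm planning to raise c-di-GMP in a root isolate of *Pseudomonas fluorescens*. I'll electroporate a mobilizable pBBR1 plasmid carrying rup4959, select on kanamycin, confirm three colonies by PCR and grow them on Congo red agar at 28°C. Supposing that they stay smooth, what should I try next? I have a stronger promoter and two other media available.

Both options assume that the cells hold a working construct, although your checks cover only its marker and one short stretch of DNA. A construct can keep both and still lose its function. If that happened to your cyclase, you could spend weeks changing conditions and finally decide, wrongly, that this isolate cannot wrinkle.

There is a specific reason to check. In *P. putida*, one laboratory has reported rearrangement of pBBR1-rup4959 plasmids after electroporation but not after conjugation. Nobody has established why, and in your species it is only a suspicion.

I would first recover the plasmid from the smooth clones and sequence all of it against your stock. Next, grow a clone without kanamycin, find a sensitive colony and confirm plasmid loss by extraction. Reintroduce the original by overnight triparental filter mating with an *E. coli* donor and a pRK600 helper, selecting on plates where no parent grows alone. Score at least 50 exconjugants after 48 hours, alongside an empty-vector control. Uniform wrinkling would suggest that the earlier plasmid was faulty. Turn to promoters and media only if colonies stay smooth with an intact one.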